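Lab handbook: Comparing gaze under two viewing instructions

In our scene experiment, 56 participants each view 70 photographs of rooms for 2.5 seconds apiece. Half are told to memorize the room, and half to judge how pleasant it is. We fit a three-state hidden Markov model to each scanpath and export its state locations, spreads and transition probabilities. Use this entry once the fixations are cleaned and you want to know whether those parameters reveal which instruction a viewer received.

1. List at least ten seeds in advance, and refit every model under each, ordering the states consistently. Fitting starts randomly, and the seed can decide significance even after averaging over 70 photographs.

2. Cross-validate each photograph under each seed, starting with one principal component. Learn scaling, components and classifier from training data only, with conditions pooled for scaling, because leakage inflates accuracy and extra features amplify it.

3. For every seed, shuffle instructions among participants 2,000 times and repeat step 2. Calculate p = (1 + b)/2,001, where b counts shuffled means reaching the real one. Shuffling leaves the fits untouched, so one seed's test cannot expose their instability.

4. Confirm that shuffled accuracy averages near 50%. Much higher values suggest leakage.

5. Report every seed's mean accuracy, median accuracy, shuffled accuracy and p-value, since picking the best rewards luck. Call mixed significance fragile. Agreement establishes computational stability, but replication takes new data.

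6. Compare fixation counts and durations too, because instructions can alter gaze even when classification is weak.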